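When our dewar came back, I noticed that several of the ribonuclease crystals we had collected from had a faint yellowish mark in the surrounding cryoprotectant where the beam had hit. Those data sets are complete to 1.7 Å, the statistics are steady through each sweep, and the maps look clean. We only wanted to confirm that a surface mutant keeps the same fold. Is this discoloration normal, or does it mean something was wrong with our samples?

Yes, it's normal, and it doesn't suggest anything was wrong with your samples. X-rays generate radicals and trapped electrons in the frozen solvent, and some of the products absorb visible light, leaving a colored spot where the beam passed. The shade depends on the buffer and cryoprotectant, and it often fades on warming.

With complete 1.7 Å data, steady statistics and clean maps, you have everything you need to confirm the fold, and there is no reason to recollect. As you finish up:

- Superpose the mutant on the wild type, ideally in the same crystal form. A Cα RMSD of about 0.5 Å or less is typical for an unchanged fold, with larger shifts at loops and crystal contacts.
- Confirm the substitution with an omit map, bearing in mind that a flexible surface side chain may have weak density.
- Don't mistake a little negative difference density on disulfides or Asp and Glu carboxylates for an effect of the mutation. These groups are the first to show radiation damage, even when the statistics are steady. If it bothers you, merge just the earliest frames that give a complete set.

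The mark can even be useful, since it shows which part of a crystal has been exposed if you ever want to collect from a fresh region.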